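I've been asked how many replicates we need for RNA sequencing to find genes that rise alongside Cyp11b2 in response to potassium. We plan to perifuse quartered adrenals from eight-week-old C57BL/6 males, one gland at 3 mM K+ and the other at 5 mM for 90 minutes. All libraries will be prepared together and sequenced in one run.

Batch effects are the obvious worry, but a single preparation and run takes care of them. What I haven't justified is the effect size, which I'd be borrowing from other animals. A response needn't carry over to explants from a different class of donor, and replication can't recover a change that never occurs.

My anchor is Cyp11b2, and this stimulus doesn't detectably raise it in male fragments. That finding is thinly supported and unexplained, but I could buy dozens of libraries and have no rise to match other genes against.

So I'll request females, where the transcript roughly doubles. I'll feed potassium-deficient chow overnight, as the working method does, though nobody has shown it to be essential. First comes a qPCR pilot, which should show a shift of about one cycle. Then I'll use the spread among those females' paired glands as my starting point for choosing the number of libraries.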